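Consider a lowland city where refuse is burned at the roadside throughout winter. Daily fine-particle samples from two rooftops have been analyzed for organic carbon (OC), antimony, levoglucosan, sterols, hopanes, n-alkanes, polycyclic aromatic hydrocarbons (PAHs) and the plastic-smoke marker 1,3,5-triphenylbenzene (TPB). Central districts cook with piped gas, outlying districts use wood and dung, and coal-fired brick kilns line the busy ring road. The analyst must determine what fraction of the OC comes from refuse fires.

Include gas combustion in the base chemical mass balance, although it has no unique tracer and may supply only a percent or two of OC. It is tempting to fit just the large sources and trust TPB to fix the refuse contribution, but TPB is only one weighted constraint among many. Gas emissions can be very rich in PAHs. A refuse profile forced to explain those PAHs brings much more OC with it.

The refuse estimate can consequently rise by about half while the fit statistics hardly move. Unapportioned OC also shrinks, making the omission look like an improvement.

1. Assemble local source profiles, including gas. Fit C_i = Σ_j F_ij S_j, where C is marker concentration, F is the marker-to-OC ratio and S is source OC. Include TPB, PAHs and both odd and even n-alkanes.
2. Judge small sources by their share of each marker, F_ij S_j/C_i. Inspect the modified pseudo-inverse normalized matrix to learn what drives refuse, watching benzo[ghi]perylene and the C30 and C32 alkanes.
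3. Check collinearity. If kilns are inseparable from biomass and must be excluded, state that their OC may be unapportioned or assigned elsewhere.
4. Remove gas alone, rerun and compare every source. Choose using local fuel knowledge, residuals, R² and χ². Overpredicted TPB suggests that refuse is absorbing another source.
5. Exchange refuse and biomass profiles one at a time. Smoldering profiles can nearly double refuse OC, and biomass OC can shift severalfold. Use stigmastanol as evidence of dung.
6. Compare logged TPB and antimony, expecting moderate correlation, and report the base fraction with its sensitivity range.

The evidence for these magnitudes is limited and has not been checked against known source contributions. Measure the sensitivity through your own reruns instead of applying a correction factor. Gas can reasonably be dropped if it explains little of every fitted marker.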